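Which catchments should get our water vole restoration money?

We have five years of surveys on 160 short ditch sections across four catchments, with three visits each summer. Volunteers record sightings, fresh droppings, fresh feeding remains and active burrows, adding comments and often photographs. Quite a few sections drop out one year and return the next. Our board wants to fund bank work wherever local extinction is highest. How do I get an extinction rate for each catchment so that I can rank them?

Most people would collapse the signs into "voles found" and run a dynamic occupancy model, but that treats every positive as true. An abandoned burrow scored as active for one summer can create both a colonisation and an extinction. Your ranking could end up reflecting where sign is hardest to read. Allowing false detections is the important change, as separate sign columns alone will do little.

1. Retain a 0/1 entry per sign, section and visit. Sign recorded as old becomes 0.

2. Grade every detection under written rules. A clear view of a water vole within the section is unambiguous, and a photographed, moist, newly trampled latrine might qualify if your specialists agree. Scattered droppings, cut stems and burrows stay ambiguous. Droppings can thus fall in either grade.

3. Give each section a yearly state z. Model sign s as y_s ~ Bernoulli(z·p_s + (1−z)·f_s), with its own true detection rate p and false detection rate f. Fix f at zero for unambiguous records. These establish that z = 1 and make the two rates distinguishable.

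4. Start with z ~ Bernoulli(ψ), then use z_next ~ Bernoulli(z·(1−ε) + (1−z)·γ), where ε is extinction and γ is colonisation. Let logit(ε) vary by catchment. Use sparse logistic regressions for each p and f, including catchment if the data allow.

5. Run MCMC and check posterior predictions for each sign. Report combined detection, 1−∏(1−p_s), and combined false detection, 1−∏(1−f_s). Count how often each catchment has the highest ε across draws.

6. Repeat the ranking with pooled signs, with every f at zero, and with only sightings as confirmation.

This relies on error-free confirmations and on signs being independent given occupancy. Where confirmations are few, simplify and try other priors. If the leading catchment changes under reasonable grading rules or priors, tell the board that the ranking is unresolved.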